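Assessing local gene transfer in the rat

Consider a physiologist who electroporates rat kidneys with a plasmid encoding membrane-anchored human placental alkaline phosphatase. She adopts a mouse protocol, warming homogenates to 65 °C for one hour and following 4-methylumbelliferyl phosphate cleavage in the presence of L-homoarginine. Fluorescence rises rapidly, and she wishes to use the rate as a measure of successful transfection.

A rapid rate alone cannot demonstrate transfection. In mice, endogenous kidney phosphatase can remain highly active after both suppressive treatments. That evidence is narrow, so the background in rats must be established directly. Process kidneys from several rats electroporated with vehicle alongside the plasmid samples, and subtract their mean activity per milligram of protein from the treated mean. Credit the reporter only if the confidence interval supports an excess and controlled tissue staining or reporter mRNA agrees. Until then, background is the working explanation and transfection remains unproven.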